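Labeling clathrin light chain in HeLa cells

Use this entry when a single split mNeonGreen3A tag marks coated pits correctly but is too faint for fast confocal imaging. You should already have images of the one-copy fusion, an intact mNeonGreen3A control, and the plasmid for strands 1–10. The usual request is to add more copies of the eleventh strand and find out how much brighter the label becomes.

1. Keep only residues 1–13 in every repeat. Four full-length copies barely outshine one, probably because they adhere to each other, partly through their dispensable tail methionines. This explanation comes from modeling.

2. Prepare variants with one or two aspartates appended, with and without tyrosine in place of phenylalanine 12. Charge and polarity may keep repeats apart, although not every edit will help.

3. Join the copies with five-residue glycine-serine spacers and screen them on H2B or trimmed SUMO, because free arrays are dim.

4. Always compare complete arrays, including the native one. A strand's performance alone does not predict its performance in tandem.

5. Transfect four parts large-fragment plasmid to one part tag plasmid at fixed total DNA, so the partner is plentiful. Include a large-fragment marker and a reference on the tag transcript to account for expression.

6. Calculate B, the median split-to-reference ratio in marker-positive cells, and the gain B(n)/B(1). Check B against intact protein, since a poor single copy exaggerates gain.

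7. Verify the emission spectrum and inspect high expressers of the clathrin fusion, because long arrays can still aggregate.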